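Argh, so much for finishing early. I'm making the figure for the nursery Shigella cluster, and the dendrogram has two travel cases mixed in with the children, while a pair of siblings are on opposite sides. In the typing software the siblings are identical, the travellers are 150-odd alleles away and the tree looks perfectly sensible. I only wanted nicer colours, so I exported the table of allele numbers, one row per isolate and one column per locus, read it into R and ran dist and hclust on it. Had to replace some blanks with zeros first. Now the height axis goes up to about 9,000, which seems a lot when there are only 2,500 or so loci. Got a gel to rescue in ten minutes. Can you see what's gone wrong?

R is treating your allele numbers as measurements. By default, dist calculates Euclidean distance, so alleles 2 and 900 count as 898 apart, when they are just labels and should count as one difference. That explains the 9,000. The zeros make it worse, since a blank in one sibling opposite a high allele number in the other pushes them far apart.

Go and rescue the gel, then do this:

1. Reload the original export with blanks as missing values, adjusting the filename: `x <- read.csv("alleles.csv", row.names=1, colClasses="character", na.strings=c("", "0", "-", "NA"))`. Add any other missing-locus codes your software uses, and drop any metadata columns.
2. Count mismatches, skipping loci missing in either isolate: `m <- as.matrix(x); d <- apply(m, 1, function(a) colSums(t(m) != a, na.rm=TRUE))`.
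3. Draw the tree: `hc <- hclust(as.dist(d), method="single"); plot(hc, hang=-1)`. Match the method to your typing software, using "average" for UPGMA, because hclust defaults to complete linkage.

Before colouring, look at d. The siblings should be at zero and the travellers about 150 from the children. If the numbers are slightly off, check whether the software drops loci missing in any isolate, rather than pair by pair.

The quickest route may be to export the sensible tree as a Newick file and colour it in ggtree or FigTree, which also guarantees that the figure matches your analysis.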